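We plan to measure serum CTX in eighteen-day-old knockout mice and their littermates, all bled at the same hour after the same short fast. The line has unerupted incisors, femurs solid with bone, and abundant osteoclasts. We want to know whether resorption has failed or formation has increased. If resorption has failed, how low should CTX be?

Feeding and time of day are the usual worries, but your bleeding schedule covers both. My concern is that you're judging performance from a total, in groups with unequal numbers of contributors. Whatever else feeds a measurement gets credited to the property under study. In brain MRI, regions with fanned-out fibres also tend to have less myelin, so an apparent effect of fibre arrangement partly reflects density.

Your knockouts have more bone surface carrying more osteoclasts. Probably for that reason, CTX can exceed twice normal even when the cells barely resorb. It may not be low at all, and you could wrongly blame formation.

Dividing by TRAcP 5b is unsafe, since the defect may also impair TRAP secretion. With the marrow filled in, take splenocytes from about six mice per genotype. Grow them on mineral coating for seven days with 25 ng/ml M-CSF and 50 ng/ml RANKL, and make the call from resorbed area per osteoclast, counted in parallel wells.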